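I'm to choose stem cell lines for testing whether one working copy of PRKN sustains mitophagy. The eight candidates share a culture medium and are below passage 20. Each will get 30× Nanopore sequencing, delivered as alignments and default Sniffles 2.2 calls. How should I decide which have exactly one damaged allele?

Counting calls is tempting, but I'd be counting only what cleared a fixed threshold. Rules fitted to tidy examples discard real cases that look less tidy. Patch clampers face this with tiny proton currents: leak shifts the apparent reversal voltage, so standard acceptance criteria would probably reject many good recordings.

My equivalent of leak is uneven coverage. Above 50 kb, Sniffles requires a deletion's central depth to be below about 0.66 of its flanks, and a heterozygote sits nearby at 0.5. I could choose a line with no working copy and blame its defect on half dosage.

Defaults can call one deletion correctly and miss a larger one on the other allele, so a single call means undetermined. I'll plot binned depth across PRKN and a few megabases either side, then rerun with `--long-del-coverage 1.5`, checking additions against depth and junction reads. Gains can stay uncalled after tuning and realignment, so I'll look for depth ratios near 1.5 or 2. A line qualifies only with normal dosage in its remaining exons and no credible second variant, large or small.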